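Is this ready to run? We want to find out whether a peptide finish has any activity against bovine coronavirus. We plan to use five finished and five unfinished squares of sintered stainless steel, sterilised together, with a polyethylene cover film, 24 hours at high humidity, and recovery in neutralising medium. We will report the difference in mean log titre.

Best answer: Nearly. Your only reference is something assumed to be inert, with nothing to test that assumption. If a blank has the activity you are looking for, active samples resemble it and get called negative. This happens in RNA splicing assays, where a "neutral" control sequence can itself suppress splicing and make real suppressors seem idle.

Your unfinished steel could do likewise, leading you to reject a working peptide. Stainless-steel filter can reduce recovery of OC43, a close relative of your virus, by some 4.5 log beyond the loss on plastic over a wet day. Some other viruses are barely affected, so yours needs checking.

Add at least three empty sterile plastic dishes with the same inoculum, film, incubation and recovery. If unfinished steel stays near them and well above the detection limit, your calculation stands. If it falls far below, repeat with 75 µL left uncovered in the cabinet until dry, about three hours, and confirm that steel now tracks plastic before judging the finish.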